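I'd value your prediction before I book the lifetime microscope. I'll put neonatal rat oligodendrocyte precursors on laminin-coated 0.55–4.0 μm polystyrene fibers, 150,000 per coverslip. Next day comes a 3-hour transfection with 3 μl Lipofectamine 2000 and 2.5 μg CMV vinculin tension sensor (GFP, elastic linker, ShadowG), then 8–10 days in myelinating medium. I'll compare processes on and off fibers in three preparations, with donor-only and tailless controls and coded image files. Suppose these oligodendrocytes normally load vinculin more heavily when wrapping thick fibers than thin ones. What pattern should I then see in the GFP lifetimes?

Let's start with the spring. Loads of roughly 1–6 pN pull GFP away from ShadowG, reducing FRET and lengthening the lifetime. If we take roughly 2.6 ns for GFP alone and 25% unloaded FRET, we get about 1.95 ns. Dropping FRET to 20% adds about 0.13 ns.

Will we still have sensor after 8–10 days? Transient expression declines, but these precursors divide only a few times before differentiating, so dilution is limited. We should expect sparse, usable cells, and lifetime is independent of concentration provided we collect several thousand photons per region, well above background.

Could the polystyrene mislead us? Its high refractive index can shorten nearby GFP lifetimes by perhaps a few percent, enough to matter on versus off fibers. But even our thinnest fiber is large beside vinculin's distance from the surface, so thick and thin should shift similarly, and our controls measure that shift at each diameter.

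So we should see longer GFP lifetimes on thick fibers than on thin ones, by very roughly 0.05–0.2 ns. Tailless should stay shortest and donor-only longest, with little diameter dependence. Off-fiber processes should lie near tailless only if lightly loaded, so we read each location against its matching control.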